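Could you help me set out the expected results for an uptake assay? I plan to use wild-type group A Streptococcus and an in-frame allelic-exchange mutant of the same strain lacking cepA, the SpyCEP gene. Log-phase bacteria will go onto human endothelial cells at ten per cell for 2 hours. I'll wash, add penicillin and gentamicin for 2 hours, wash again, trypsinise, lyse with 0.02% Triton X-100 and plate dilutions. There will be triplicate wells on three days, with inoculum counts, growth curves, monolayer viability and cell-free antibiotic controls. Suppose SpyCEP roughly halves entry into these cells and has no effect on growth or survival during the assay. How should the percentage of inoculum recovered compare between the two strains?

I'm comparing two ratios of recovered to inoculated colonies, so losses during washing, trypsinisation and lysis cancel provided they affect both strains equally. Would they? A streptococcal colony comes from a chain, so different chain lengths could alter both the true dose and the number of colonies released by lysis. But erasing a twofold effect would take a roughly twofold strain-specific bias, and I see no strong reason to expect that from deleting this protease. A glance at both inocula under the microscope would reveal a difference that large.

I also wonder whether the mutant differs in more than SpyCEP. An in-frame replacement makes effects on neighbouring genes unlikely. A secondary mutation affecting capsule, in covRS for example, could shift uptake substantially, but nothing here suggests one. Complementation would strengthen the attribution without changing my prediction. Growth and survival are equal by assumption, and the controls cover unequal antibiotic killing and monolayer damage.

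I therefore expect the mutant to give about twice the percentage recovery of the wild type, calculated as 100 times recovered CFU divided by each strain's own measured inoculum. Purely as an illustration, if the wild type gives 0.5%, the mutant should give about 1%.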